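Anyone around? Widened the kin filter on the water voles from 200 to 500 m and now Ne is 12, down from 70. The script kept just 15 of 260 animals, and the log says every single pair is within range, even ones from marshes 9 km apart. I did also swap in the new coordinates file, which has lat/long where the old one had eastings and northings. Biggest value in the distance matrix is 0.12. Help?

Your script is almost certainly treating degrees as metres. A maximum of 0.12 degrees is about 13 km at most, which fits your marshes, but it's far below 500, so every pair counts as neighbours and relatives get removed across the whole study area. The Ne of 12 rests on just 15 leftover animals, so discard it.

1. Go back to the old eastings and northings, or project the new file. In R's sf package, use st_as_sf with longitude first and crs = 4326 (assuming GPS coordinates), then st_transform to 27700 for Britain or your local UTM zone. Don't just convert the threshold to degrees, since latitude and longitude have different scales.
2. Check that those two marshes now come out about 9,000 m apart.
3. Rerun at 200 m. You should recover roughly 70 and the same number of animals. If not, compare IDs and positions between the files, and check whether the script drops animals at random.
4. Then try 500 m, so that you're changing one thing at a time.

Before reporting either figure, run all 260 with only duplicates and poor genotypes removed. If your Ne comes from sibship, use that unfiltered version as your reference, because removing kin strips out signal and can inflate the estimate. Thinning a densely sampled population beyond territory scale may also lower it. That's untested in voles, but if 500 m still gives a drop, try random subsamples of the same size to see whether having fewer animals explains it. With linkage disequilibrium, pruning can bias Ne upwards, so treat filtering as a sensitivity check unless trapping clearly oversampled litters, and then keep it to about one home range.

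It's worth adding a line that stops the script whenever the largest distance is below 1,000, which will catch this next time.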